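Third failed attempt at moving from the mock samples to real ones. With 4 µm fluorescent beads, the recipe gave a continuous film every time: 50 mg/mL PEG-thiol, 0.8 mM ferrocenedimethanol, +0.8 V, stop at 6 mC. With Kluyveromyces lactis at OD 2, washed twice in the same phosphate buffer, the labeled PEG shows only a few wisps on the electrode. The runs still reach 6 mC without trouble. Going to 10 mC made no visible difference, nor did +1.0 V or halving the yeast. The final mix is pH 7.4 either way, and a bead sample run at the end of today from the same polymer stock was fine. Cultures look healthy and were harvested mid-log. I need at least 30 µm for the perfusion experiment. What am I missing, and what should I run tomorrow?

The yeast are most likely reducing your oxidized mediator before it can crosslink the PEG, which beads cannot do. Tomorrow, raise the ferrocenedimethanol to 5 mM and go back to +0.8 V.

Mediator recycled by cells still carries current, so you can reach 6 mC while making very little gel. At +0.8 V, its oxidation is already limited by transport, so neither more voltage nor more time supplies oxidant faster. Halving the yeast may simply have left enough cells to keep up with 0.8 mM. The minimum concentration may vary with the organism, so find it with your yeast present.

Keep 50 mg/mL PEG and 6 mC, and run OD 2 yeast at 0.8, 2.5 and 5 mM. Then run three controls at 0.8 mM: heat-killed and washed yeast at OD 2 (70 °C for 15 minutes), supernatant from your final yeast suspension, and your usual beads. If all three controls gel, metabolism is the likely culprit. If the supernatant fails, suspect released thiols, and wash again immediately before use. If only the live and killed yeast fail, settled cells may be disrupting the film, so deposit immediately after mixing or hold the electrode vertically. Your bead result makes that less likely.

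Once you have a continuous film, try 6, 12 and 18 mC and measure the labeled PEG by confocal after equilibrating in perfusion medium. I'd aim for 40 to 50 µm for some margin. If the film stays thin as the charge rises, add more mediator. Rinse promptly, check viability, and test one gel at your intended flow rate.

It's also worth resting some washed yeast in sugar-free buffer for an hour or two while you set up, since that may lower their reducing activity. If 5 mM fails even with those, try depositing at OD 0.2, still at 5 mM, and grow them in the gel before perfusing.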